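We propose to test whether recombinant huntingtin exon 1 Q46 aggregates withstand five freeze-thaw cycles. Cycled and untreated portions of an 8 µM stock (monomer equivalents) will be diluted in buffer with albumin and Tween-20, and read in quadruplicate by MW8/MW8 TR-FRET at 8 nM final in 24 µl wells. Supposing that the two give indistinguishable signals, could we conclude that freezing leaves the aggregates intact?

Many reviewers would ask about losses to plastic during dilution, but the albumin and detergent are a reasonable guard against those. My concern is that the conclusion rests on two readings agreeing, with nothing to show that either contains signal. Any two samples agree when both lie below an assay's floor, and unwashed proximity assays can have high floors, probably because they need closely paired antibodies and are read against free label.

Here even the untreated portion would probably read as buffer. Complete destruction would then look like perfect survival, and we might adopt a damaging storage method.

MW8/MW8 TR-FRET detects these aggregates only above roughly 40 nM and spans about two log units. Picomolar sensitivity belongs to the washed electrochemiluminescence version. Please revise to about 500 nM final by diluting the stock eightfold and combining 12 µl with 12 µl of mix containing 4 ng MW8-terbium and 40 ng MW8-d2. Since the limit may vary between laboratories, first titrate twofold from a few micromolar to about 20 nM, and settle on a point high in the proportional region.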